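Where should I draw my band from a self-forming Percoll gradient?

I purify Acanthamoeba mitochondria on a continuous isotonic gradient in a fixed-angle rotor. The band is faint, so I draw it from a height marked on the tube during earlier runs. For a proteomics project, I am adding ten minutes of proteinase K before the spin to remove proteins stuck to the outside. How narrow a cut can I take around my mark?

Best answer: Find the band again before narrowing anything, because it may now lie below your mark. Digestion removes little mass, yet it can make intact mitochondria band denser. It probably detaches light membranes from other organelles that were buoying them up. On step gradients, Acanthamoeba mitochondria drop from the 25%/35% Percoll interface to 35%/50%. That evidence covers one strain and the explanation is untested, so measure the displacement in your rotor.

1. Check with density marker beads that your gradient resolves material up to about 1.10 g/mL.
2. Wash out protease inhibitors and leave half the sample undigested.
3. Digest the rest at room temperature with a dose that spares intermembrane-space proteins. Chill, add PMSF to 0.5 mM, and wash.
4. Spin both halves together and fractionate each tube completely, especially below the mark.
5. Assay mitochondrial and contaminant markers, then pool around the treated sample's own peak.

Confirm intact membranes by protease protection or electron microscopy, since depth alone establishes neither damage nor purity.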